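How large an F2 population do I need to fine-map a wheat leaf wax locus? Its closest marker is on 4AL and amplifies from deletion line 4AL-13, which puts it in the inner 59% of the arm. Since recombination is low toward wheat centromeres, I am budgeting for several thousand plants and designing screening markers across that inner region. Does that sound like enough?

**Best answer:** Both your budget and your screening markers depend on a position you have not yet established. Despite its description as a terminal deletion, 4AL-13 also holds a small subtelomeric segment. If your marker is there, you would screen the wrong interval and assume the wrong recombination rate.

Test the marker across the 4AL series with arm controls. At minimum, add two independent lines with more distal breaks, one just past 0.59. It is proximal only if these are positive as well. If they are negative on retesting, set aside the 4AL-13 result and locate it from the remaining lines. Work out their order and content from which markers they share, because catalogue fraction lengths can mislead on both.

Confirm the location in the assembly or a genetic map. Related copies on 7AS and 7DS suggest the translocated distal end of 4AL.

Then choose flanking markers and size the population. For a small interval with recombination fraction r, N F2 plants provide about 2Nr recombinant chromosomes. Take r from the verified region.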